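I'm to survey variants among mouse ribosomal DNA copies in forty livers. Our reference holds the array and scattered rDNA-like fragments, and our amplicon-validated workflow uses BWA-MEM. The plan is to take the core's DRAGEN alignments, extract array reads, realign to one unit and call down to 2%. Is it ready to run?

One thing bothers me: the input is selected by a process we never tested. Whenever near-identical sources compete for ambiguous data, changing the sorter can change what gets through, and later processing sees only the survivors.

DRAGEN would decide which reads belong to the array and which to the fragments. Fragment reads could become false rare variants, while real ones could disappear. Human KIV-2 has this problem, though for mouse rDNA I can only suspect it.

So it isn't ready. Realigning to one unit won't undo the first alignment, and our validation doesn't cover the core's. I'll request complete FASTQs and map them to the whole genome with our validated BWA version, options and reference, then extract. I'll skip that for the remaining livers only if a subset run both ways gives matching calls.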